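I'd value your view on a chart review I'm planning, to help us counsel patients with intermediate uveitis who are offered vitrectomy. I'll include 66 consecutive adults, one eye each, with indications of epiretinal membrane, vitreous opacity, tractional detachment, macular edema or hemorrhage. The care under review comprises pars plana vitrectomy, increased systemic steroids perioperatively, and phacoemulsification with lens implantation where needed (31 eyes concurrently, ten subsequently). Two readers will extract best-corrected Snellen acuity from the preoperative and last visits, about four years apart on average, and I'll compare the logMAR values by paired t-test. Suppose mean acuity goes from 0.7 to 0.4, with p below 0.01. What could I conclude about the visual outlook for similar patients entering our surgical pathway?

You could conclude that similar patients entering your pathway can expect, on average, to see about three lines better some four years later, going from roughly 20/100 to 20/50.

My first thought is that 41 of the 66 eyes also had cataract surgery, which could account for much or even all of that gain. Would that alter what you tell a patient? It would if you were claiming a benefit from vitrectomy alone. But you have defined the care as vitrectomy, steroid cover and lens surgery where needed, and your next patient will be offered the same. Vision gained by removing a cataract is a real part of their outcome, so those eyes belong in the estimate.

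Consecutive cases, one eye each and a paired comparison suit that question. In clinic, I would say: "Patients like you who had this treatment saw about three lines better on average a few years later, though individual results vary. About six in ten also had cataract surgery, either at the same time or afterwards."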